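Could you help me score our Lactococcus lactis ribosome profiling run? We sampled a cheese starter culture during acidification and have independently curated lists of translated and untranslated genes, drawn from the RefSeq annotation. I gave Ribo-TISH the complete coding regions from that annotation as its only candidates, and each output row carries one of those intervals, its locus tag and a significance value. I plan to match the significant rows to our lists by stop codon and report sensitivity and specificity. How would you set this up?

A table of ORF calls arises in two stages: candidate intervals are chosen, and the footprints on each are tested for evidence of translation. When a program chooses its own candidates, it can select a start deep inside a gene. Ribo-TISH often does that in bacteria, and the resulting fragment still has the gene's stop. Such searches need a substantial reciprocal overlap requirement before a gene is counted as recovered.

Your run tested only complete coding regions and returned those same intervals. Your labels come from the same annotation, so a matching stop identifies the same full-length gene. Comparing overlap thresholds would tell you nothing about length, and your plan is sound.

1. Fix the significance cutoff before looking at agreement with the labels, and keep the rows that pass it.

2. Match those rows to each list by replicon, strand and stop coordinate. Including the replicon keeps plasmid andromosomal positions apart. Joining on locus tag is an equally good way to do it.

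3. Count each matched translated gene once, and divide by the total number of translated genes to get sensitivity. Keep genes that produced no row in the denominator, since the program did not recover them.

4. Count the untranslated genes with no significant match, and divide by the total number of untranslated genes to get specificity. Report it next to sensitivity, because a permissive cutoff can make recovery look excellent while accepting many silent genes.

5. Leave calls on genes in neither list out of both calculations, as you have no label to judge them against.

In your methods, describe the result as the classification of annotated genes as translated or untranslated. You supplied the boundaries, so these scores do not measure the program's ability to discover ORFs or locate their starts.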